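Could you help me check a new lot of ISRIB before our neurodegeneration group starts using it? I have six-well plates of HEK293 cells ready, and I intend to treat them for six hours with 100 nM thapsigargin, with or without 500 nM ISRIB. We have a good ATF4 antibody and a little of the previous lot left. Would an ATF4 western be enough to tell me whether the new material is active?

Yes, it would. ATF4 becomes a doubtful guide in primary cortical neurons, where it can stay high even as ISRIB partly restores translation. Your plates contain HEK293 cells, in which this treatment blocks ATF4 induction, so the usual blot answers your question.

Run vehicle, thapsigargin alone, thapsigargin with the new lot, and thapsigargin with the old lot, keeping the solvent equal throughout. Harvest at six hours, normalize ATF4 to a loading control, and repeat on independent platings. For each lot, divide the drop in signal caused by ISRIB by the rise caused by thapsigargin over vehicle. A value near one means nearly complete suppression.

Accept the new lot if it leaves a faint band comparable to the old lot's. If only the old lot works, prepare a fresh solution of the new one and retest it. You need no translation assay for this decision.

Reports on neurons are limited and conflicting, so colleagues who later use the lot in them should check both ATF4 and protein synthesis there.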